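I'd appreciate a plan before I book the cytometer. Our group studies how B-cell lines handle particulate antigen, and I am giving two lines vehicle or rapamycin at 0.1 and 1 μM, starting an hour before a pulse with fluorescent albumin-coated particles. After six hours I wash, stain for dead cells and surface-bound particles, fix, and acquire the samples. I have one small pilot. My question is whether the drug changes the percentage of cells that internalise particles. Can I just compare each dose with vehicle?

Yes, compare each dose with its same-day vehicle control, using a standard paired analysis. Extra controls become necessary when rapamycin-treated cells are used to stimulate T cells. In that setting IFN-γ can drop despite washing, even with minimal peptide, so particle responses must be judged against peptide responses. Your samples go straight to the cytometer, where you count the particles' own fluorescence. Neither weakened stimulation nor drug reaching T cells can contribute to that signal.

1. Choose a particle-to-cell ratio that leaves room for the positive fraction to rise or fall. Keep cell density, particle lot and solvent concentration constant.

2. Run vehicle and both doses together for each line on each day. Include cells without particles to set the fluorescence gate, and cells pulsed on ice to check that your surface stain identifies particles that are merely attached.

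3. Gate on single cells that were alive at fixation, then score those with internal particles. Apply the same gates to all treatments, and record viability alongside uptake.

4. Average the replicate wells. Independent cultures on different days are your experimental units.

5. For each day and dose, calculate ln(percentage with drug / percentage with vehicle).

6. Estimate the standard deviation, s, of that log ratio across pilot days, and choose the smallest log change of interest, d. About 8(s/d)² + 2 experiments gives 80% power for one comparison at two-sided α = 0.05. Allow extra, because a small pilot estimates s poorly.

7. Test the mean log ratio against zero in each line. Name a primary comparison beforehand or adjust for multiple tests. Exponentiate the mean and its confidence limits to report a fold change.

You can read the result directly as the effect of rapamycin on the fraction of cells containing particles at six hours.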